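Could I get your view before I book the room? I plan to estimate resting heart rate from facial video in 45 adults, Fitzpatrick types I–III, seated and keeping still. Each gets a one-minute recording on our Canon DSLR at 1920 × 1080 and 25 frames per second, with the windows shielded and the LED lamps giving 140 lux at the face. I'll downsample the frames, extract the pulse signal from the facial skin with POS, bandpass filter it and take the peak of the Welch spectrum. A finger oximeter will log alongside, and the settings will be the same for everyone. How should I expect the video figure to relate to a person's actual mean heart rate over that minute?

Let's start with what the camera has to see. Each heartbeat changes skin brightness by a few tenths of a percent, and 140 lux is fairly dim, so we should ask whether sensor noise could bury that. In a single pixel it will, since the noise might be a few percent. But a face at this resolution covers roughly 100,000 pixels, and averaging them cuts independent noise about 300-fold, to around 0.01 percent. Downsampling keeps that benefit provided it averages pixels. Video compression makes the real gain smaller, but we then pool 1,500 frames to find one frequency. To lose the peak, we would need badly underexposed or heavily compressed footage, which is unlikely with a properly exposed DSLR and still, lighter-skinned participants.

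Next we can consider whether the LEDs could supply a false pulse. Mains flicker at 100 or 120 Hz, sampled at 25 frames per second, aliases to about zero or 5 Hz, both outside a typical pulse band of 0.7 to 3 Hz. POS also suppresses brightness changes shared by the colour channels, so this is an unlikely source of error.

Finally, the Welch peak gives us the dominant frequency, which need not be exactly the mean rate. At rest, the pulse wanders only a few beats per minute around its mean, so the two should be close. Thirty-second segments give bins 2 beats per minute apart, and zero-padding lets us locate the peak more finely.

We should therefore expect the video figure to track the true one-minute mean nearly one for one, with little systematic bias and typical errors of roughly 1 to 3 beats per minute. An occasional recording may miss by more if someone moves, and a little of the disagreement will come from the oximeter itself. Lock the exposure and white balance, and go ahead and book the room.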